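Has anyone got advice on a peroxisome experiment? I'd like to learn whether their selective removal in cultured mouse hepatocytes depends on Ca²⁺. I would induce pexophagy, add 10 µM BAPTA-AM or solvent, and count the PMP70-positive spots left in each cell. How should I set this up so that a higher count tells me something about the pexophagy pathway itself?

**Top answer:** Choose your dose by measuring general autophagic flux first. In Parkin-overexpressing RPE1 cells, 10 µM BAPTA-AM strongly depresses it. If your hepatocytes respond similarly, peroxisomes could persist without any selective defect. Blot lipidated LC3 with and without 200 nM bafilomycin A1, in induced and uninduced cells, for solvent and each dose. Solvent must show a clear rise. If the chelator shrinks it, lower the dose and repeat. Count spots in bafilomycin-free wells at a passing dose. Passing doesn't exclude off-target effects, so get BAPTA-independent evidence before crediting Ca²⁺.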